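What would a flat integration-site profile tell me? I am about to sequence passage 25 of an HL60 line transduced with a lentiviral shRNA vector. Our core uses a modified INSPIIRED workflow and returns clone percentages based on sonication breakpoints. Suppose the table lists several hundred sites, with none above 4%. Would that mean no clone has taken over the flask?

Not by itself. You could get that table from a polyclonal flask, or from one where a single clone makes up three quarters of the cells. The 95% BLAT identity filter works for most HL60 clones, but an occasional real site scores below it and nearly disappears. The leftover sites then share out the percentages.

Ask the core to refilter the existing alignments at 95%, 80% and no cutoff. Look closely at anything that leaps up the ranking, since looser filtering also admits noise. Even if nothing moves, compare with IS-Seq, because the workflow can largely miss a site regardless of cutoff.

If a big clone emerges, breakpoint counts may understate it despite statistical correction. Compare them with raw reads and linker unique molecular identifiers (UMIs), using known clone mixtures to see which is closest. UMIs are preferable for large clones, though they can be about ten percentage points low.

If the leading sites survive these comparisons unchanged, report no dominance. If not, switch to the full IS-Seq protocol, including library preparation, and report UMI or read fractions.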